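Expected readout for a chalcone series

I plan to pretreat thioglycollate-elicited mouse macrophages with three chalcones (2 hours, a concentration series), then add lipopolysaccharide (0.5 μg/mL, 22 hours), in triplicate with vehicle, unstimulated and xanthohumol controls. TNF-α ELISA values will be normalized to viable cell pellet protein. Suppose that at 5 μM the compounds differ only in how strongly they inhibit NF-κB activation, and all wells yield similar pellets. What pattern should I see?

At 5 μM, normalized TNF-α should rank in the opposite order to NF-κB inhibition. The strongest inhibitor should give the least TNF-α, the weakest should give the most, and the third should fall between them. Vehicle plus lipopolysaccharide should give the highest signal, and unstimulated cells should be near the detection limit. Xanthohumol should lower TNF-α relative to vehicle, with its position among your compounds depending on its potency at the dose used.

The reason is that lipopolysaccharide activates NF-κB through TLR4, and NF-κB is a major driver of TNF-α transcription. The two-hour pretreatment puts the compounds in place before that signal starts. Much of the TNF-α is released in the first several hours, and the 22-hour supernatant reflects what has accumulated, so weaker activation leaves less cytokine to measure.

Chalcones can be cytotoxic, and losing cells would also reduce TNF-α. For that to create the ranking, however, the compounds would have to kill different proportions of the macrophages. Here they differ only in NF-κB inhibition, and the pellets are similar in all wells, including the controls. Dividing by pellet protein therefore applies about the same factor to every well, and the raw and normalized values should show the same order.

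Across the concentration series, each active compound should reduce TNF-α progressively within its nontoxic range, with the more potent inhibitors doing so at lower concentrations. The reductions need not be proportional to NF-κB inhibition, because other pathways also regulate TNF-α production, and two compounds that both approach maximal inhibition at 5 μM will separate better at lower doses. Express each result as a percentage of the stimulated vehicle control after subtracting the unstimulated baseline, and the lowest percentage will identify your strongest inhibitor.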